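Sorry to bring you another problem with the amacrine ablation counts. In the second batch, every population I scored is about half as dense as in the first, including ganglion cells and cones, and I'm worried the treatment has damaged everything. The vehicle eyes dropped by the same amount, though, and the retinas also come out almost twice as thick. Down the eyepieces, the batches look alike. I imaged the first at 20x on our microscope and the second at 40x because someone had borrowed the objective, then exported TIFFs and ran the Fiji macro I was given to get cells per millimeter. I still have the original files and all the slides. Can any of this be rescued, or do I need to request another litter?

This can almost certainly be rescued without another litter. The macro has most likely applied the 20x pixel size to your 40x images. Each pixel covers half the distance at 40x, so every length would be reported at twice its true value, doubling thickness and halving cells per millimeter. That also explains why the vehicle eyes changed equally and the slides look alike.

To confirm it, open one original from each batch through Bio-Formats and check the pixel width under Image, then Properties. With the same camera, binning and zoom, the 40x value should be half the 20x value. Measure retinal thickness by hand at comparable locations, and the batches should agree.

Then, working on copies:

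- Check the scale in the exported TIFFs, since exporting can discard calibration.
- Search the macro for a Set Scale command, fixed pixel size or fixed field width, and make it read each image's calibration. Untick Global in Set Scale too, as it imposes one scale on every image.
- Adjust any detection settings given in pixels. At 40x, nuclei have twice the diameter and four times the area in pixels, so size filters and blur radii may misbehave.
- Rerun both batches and compare a few fields with hand counts, blind to treatment. This is safer than doubling the old densities, which would preserve any detection errors.

If the metadata are missing or doubtful, photograph a stage micrometer with each objective. If a mismatch remains after calibration, reimage the second batch at 20x, keeping the slides cold and dark until then.

Each 40x field covers only half as much retinal length, so you may need extra fields to sample a similar length at matched distances from the optic nerve. Once corrected, compare treated with vehicle eyes within each batch. Selective ablation should reduce the targeted amacrines while leaving other classes, including ganglion cells and cones, at vehicle levels. If you used a starburst immunotoxin, also count horizontal cells with calbindin on a spare slide before calling it selective. Depending on the preparation, they can be heavily depleted even when photoreceptors look normal and most ganglion cells survive.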